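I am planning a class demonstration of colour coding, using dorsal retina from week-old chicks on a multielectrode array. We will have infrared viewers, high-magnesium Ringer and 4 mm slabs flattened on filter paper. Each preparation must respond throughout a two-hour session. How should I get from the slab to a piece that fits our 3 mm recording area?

That trimming acts on live cells just before you display their normal function, and even routine preparation can change how cells behave. A simple serum-free wash enlarges calcium peaks in immortalized APOE3 astrocytes, probably by withdrawing lipoproteins.

In bird retina, a small cut can unleash spreading depression, a depolarising wave that may quieten the entire piece. Your students could conclude that the cells ignore colour.

Bench experience, though no controlled test, points to corners as triggers in chicks, so make the piece round. Free the retina from the paper, pick an area that never folded, and cut 2–3 mm across, settling for less to avoid a fold. Carry it on a spoon, trim forceps marks along a smooth curve, and check for stable flash responses before the class begins.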